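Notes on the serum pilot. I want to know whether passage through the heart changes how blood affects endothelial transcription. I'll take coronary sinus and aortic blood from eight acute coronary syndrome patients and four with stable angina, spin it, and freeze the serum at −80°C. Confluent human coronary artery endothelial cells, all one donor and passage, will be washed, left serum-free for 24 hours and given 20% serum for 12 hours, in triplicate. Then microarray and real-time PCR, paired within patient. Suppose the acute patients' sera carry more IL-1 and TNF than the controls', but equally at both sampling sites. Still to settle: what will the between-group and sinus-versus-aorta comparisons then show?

IL-1 and TNF activate endothelial NF-κB, and a 12-hour exposure is suitable for detecting many downstream transcripts. Fivefold dilution of already low circulating concentrations may limit the size of the response, but should not reverse its direction.

Direct serum toxicity could masquerade as signalling if acute sera killed or detached appreciably more cells than control sera. That is unlikely with 20% human serum for 12 hours, a condition endothelial cells generally tolerate, and these cytokine levels should be far below lethal ones. Prior serum starvation adds some stress, but all wells share it. Checking monolayers and LDH release would suffice.

The paired comparison asks something different: whether the heart adds or removes activity during one passage. Cytokines present equally at both sites cancel within each patient, although unmeasured mediators could still differ.

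The likeliest result is modestly higher inflammatory transcription, including ICAM1, VCAM1, CXCL8 and CCL2, with acute sera from either site than with stable angina sera, and little or no sinus-versus-aorta difference. That would indicate systemic inflammatory activity without a detectable contribution from passage through the heart. Any reproducible paired difference would point to something other than the measured IL-1 and TNF.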